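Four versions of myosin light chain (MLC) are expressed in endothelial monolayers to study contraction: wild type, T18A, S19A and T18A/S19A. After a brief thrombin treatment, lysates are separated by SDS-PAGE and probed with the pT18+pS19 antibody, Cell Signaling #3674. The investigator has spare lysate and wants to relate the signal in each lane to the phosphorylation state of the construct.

A lane's signal is approximately the sum, over all co-migrating forms, of abundance multiplied by antibody response.

First consider abundance. Each alanine removes only its own site, and Rho-kinase can modify either residue. Then consider response. The label implies that only di-phosphorylated MLC binds, but on blots #3674 also binds S19A carrying pT18 alone. Combining these gives:

| Construct | Available sites | Expected band |
|---|---|---|
| Wild type | Both | Yes |
| T18A | S19 | No |
| S19A | T18 | **Yes** |
| T18A/S19A | Neither | No |

Native mono-phosphorylated MLC is mostly pS19, which probably explains why the antibody looks strictly di-phospho-specific in native lysates. It also barely stains S19A cells by immunofluorescence. Response must therefore be established per mutant and per assay.

Since signal cannot give phosphate number, separate the spare lysate on Phos-tag gels and probe in parallel with #3674 and anti-total MLC. The bands carry zero, one and two phosphates from the bottom upward, and the S19A signal should occupy the one-phosphate position.

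This binding behavior is known from porcine aortic endothelial cells and does not fix band strength, so repeat the check with other stimuli or antibodies.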